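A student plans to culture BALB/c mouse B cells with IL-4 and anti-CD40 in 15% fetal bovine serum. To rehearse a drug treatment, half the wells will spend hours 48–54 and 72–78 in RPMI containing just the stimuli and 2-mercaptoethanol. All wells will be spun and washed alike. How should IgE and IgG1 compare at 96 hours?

Damage from centrifugation is the usual worry, but both groups receive the same handling. What separates them is time in a pared-down medium. A process can slow while its obvious input remains plentiful, because it also draws on ingredients that were left out. Fibroblasts given labelled galactose, for example, reportedly put less of it into lipids when glucose is lowered, probably because synthesis depends on glucose too.

Here the stimuli remain and the serum goes, so switching may read low, and a later drug could be blamed.

Which isotype suffers has to be learned. Serum glucocorticoids promote IgE switching, so expect less IgE in the transferred wells, with IgG1 almost unchanged. The student should add about 100 ng/mL corticosterone or dexamethasone during both intervals, which restores IgE without introducing drug-binding protein. Since steroid can push IgE above baseline, she should also try neighbouring doses and keep the one that matches continuous serum.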